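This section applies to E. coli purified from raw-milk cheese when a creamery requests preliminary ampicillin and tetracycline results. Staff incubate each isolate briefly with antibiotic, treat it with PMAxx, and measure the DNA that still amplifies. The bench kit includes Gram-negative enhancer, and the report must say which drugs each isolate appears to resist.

Routine practice adds enhancer everywhere, but after ampicillin this can make resistant isolates appear susceptible.

1. Expose known resistant and susceptible strains to each antibiotic, because live and heat-killed controls miss drug-dependent dye entry.
2. Stain with and without 1× enhancer, keeping whichever silences only the susceptible strain. Expect to omit it for ampicillin and include it for tetracycline, which otherwise can give false resistance.
3. Run both exposed strains with every batch, since failure of either makes results indeterminate.
4. Verify calls by broth microdilution, because these conditions have had little validation.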